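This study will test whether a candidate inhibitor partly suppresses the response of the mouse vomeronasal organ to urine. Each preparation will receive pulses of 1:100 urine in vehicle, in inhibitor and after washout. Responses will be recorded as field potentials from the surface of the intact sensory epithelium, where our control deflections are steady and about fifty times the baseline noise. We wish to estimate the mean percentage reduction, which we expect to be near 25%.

Urine will be retained as the stimulus, and peak responses will be compared directly.

A different stimulus would be needed for measuring fractional block in single voltage-clamped neurons. There, urine evokes only a few picoamperes, and it is worth searching for apical cells that give about 500 pA to 10 nM estradiol disulfate (E1050). Our electrode sums activity from many neurons, however, and the expected reduction is more than ten times the baseline noise. Signal size therefore does not limit this study.

Each peak will be measured from its own prestimulus baseline. Pulses will be spaced to allow recovery, and vehicle will be matched across solutions. For each preparation, inhibition will be calculated as 1 − (mean peak in inhibitor)/(mean peak in vehicle). Washout responses and preparations given only vehicle will be used to assess rundown.

We will report the mean inhibition with a 95% confidence interval, treating the animal as the independent unit. The result will describe suppression of the population response, without assigning a molecular site of action.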